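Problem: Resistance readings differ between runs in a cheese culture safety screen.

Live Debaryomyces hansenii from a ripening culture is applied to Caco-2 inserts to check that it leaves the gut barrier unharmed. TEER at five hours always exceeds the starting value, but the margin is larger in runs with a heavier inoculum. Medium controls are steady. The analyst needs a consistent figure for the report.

Likely cause: Living yeast tend to elevate TEER nonspecifically over the first six hours or so, perhaps because they collect on the monolayer. Junctions can be opening beneath that increase, so even a consistent figure would not demonstrate safety. There is no accepted correction.

Remedy: Base the report on tracer leakage, keeping TEER for pre-exposure checks and cell-free filtrates.

1. Dose Lucifer Yellow apically at 1 mg/mL with the inoculum and in yeast-free controls.
2. Record basal fluorescence, F, at 425 nm excitation and 540 nm emission, initially and hourly through at least hour seven. Stopping sooner can miss leakage.
3. Compute 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Results consistently over 100 mean the barrier leaks.
4. Before attributing leakage to junctions, exclude cell death and examine ZO-1 and occludin.

Verification: The effect is documented for only a few yeasts. Test yours beside baker's yeast at two doses, looking for a shared, dose-dependent rise. Until flux results arrive, enter junction status as undetermined.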